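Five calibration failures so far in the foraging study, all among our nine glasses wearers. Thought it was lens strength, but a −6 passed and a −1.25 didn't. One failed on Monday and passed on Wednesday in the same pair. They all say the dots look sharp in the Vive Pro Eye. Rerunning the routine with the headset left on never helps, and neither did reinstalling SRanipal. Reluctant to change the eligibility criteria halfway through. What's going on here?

It's most likely how the glasses sit inside the headset, and I'd check the rubber light-blocking flaps at the bottom first. Glasses can fold them against the headset lenses, covering the tracker's infrared illuminators while the dots still look sharp. A rim or reflection can also hide the pupil from the eye cameras. Either would explain why the same pair passed on another day, and why rerunning without moving anything never helps.

At the next failure, try these in order, recalibrating after each:

1. Take the headset right off and seat the glasses high on the nose. Fold the flaps down, away from the lenses, as you refit it from the front, then lower the strap and check they've stayed down. Do this at every fitting.
2. Adjust the height and lens distance so that the headset doesn't tilt the frames.
3. Clean the glasses and headset lenses, since smears scatter the tracker's infrared light. Let both warm up if there's any misting, which is likeliest on cold days and in the first session.
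4. Swap the eyewear, because some frames and coatings interfere in any position. Ask people to bring contact lenses or a spare pair if they have them.

For a quick test, invite back someone who failed and calibrate three or four times, refitting with the flaps down each time. Consistent passes suggest it was the flaps, a mix points to position, and consistent failure points to that pair of glasses. Watching each eye's validity live shows which side needs adjusting.

You needn't change eligibility, but validate after each pass, since accuracy tends to be lower with glasses. Allow three refits, then rebook once, and record anyone who still fails as a technical exclusion.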